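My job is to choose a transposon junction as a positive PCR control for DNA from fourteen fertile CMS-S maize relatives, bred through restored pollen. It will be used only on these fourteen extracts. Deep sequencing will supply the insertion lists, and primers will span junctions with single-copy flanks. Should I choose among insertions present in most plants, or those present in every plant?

Repetitive transposons invite worries about nonspecific amplification, but the single-copy flanks take care of that.

Insisting on every plant gives me pause, since rigid filters drop unusual true cases. Minimum-length rules, for instance, miss tiny stretches of neighbouring DNA that human mobile elements really have carried to new sites. In this maize, pollen selection favours newly arisen restorers, so a fertile relative may lack the family's original one, and a strict filter can discard the causal insertion.

That could well happen here, but it harms me only if I want the cause of fertility. I want a band from every extract. An insertion missing from one plant is a bad control even if it restores the other thirteen. I'll take the strict intersection and design primers from that.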